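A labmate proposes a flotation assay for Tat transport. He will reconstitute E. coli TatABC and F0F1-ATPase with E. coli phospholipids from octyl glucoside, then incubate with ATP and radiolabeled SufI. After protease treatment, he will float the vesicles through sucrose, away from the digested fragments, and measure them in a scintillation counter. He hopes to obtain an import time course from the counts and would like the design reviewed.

As designed, the counts will stay near background. These proteoliposomes need added MPIase, a glycolipid, and switching to an extract of active membranes would not rescue them. The readout itself is suitable, because it counts all protected SufI, including molecules transported with their signal peptides uncut.

He should obtain purified MPIase and fuse in MPIase/diacylglycerol liposomes to reach 5% of each relative to final phospholipid. He should then collect the time course with those vesicles, using a diacylglycerol-only fusion as the inactive baseline.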